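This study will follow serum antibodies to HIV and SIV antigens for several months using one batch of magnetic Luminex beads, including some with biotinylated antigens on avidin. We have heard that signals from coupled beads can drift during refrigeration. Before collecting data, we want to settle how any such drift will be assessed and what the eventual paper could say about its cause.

The paper will state that weeks at 4°C can raise signals for some antigens and lower them for others, and that biotinylated antigens can be especially variable. It will describe instability of the attached protein as the probable cause, with ageing of diluted sera and run differences as possible contributors. The following steps can attribute drift to bead storage, although they do not identify a molecular mechanism.

1. Directly after coupling, we will block and suspend the beads in PBS, pH 7.4, containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Single-use aliquots will go to −80°C, and a portion covering robust and suspect antigens will remain at 4°C.

2. At 24 hours, both sets will be assayed against a triplicate dilution series of freshly thawed control serum. Sharing one plate and one series removes run differences and serum age from the comparison. These beads tolerate one thaw, so we expect agreement. A gap beyond replicate variation will be reported as suggesting freeze-thaw damage.

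3. At four to six weeks, we will repeat the assay with freshly coupled beads as a third set.

4. Each antigen will be analysed separately, since a plate-wide adjustment cannot remove shifts of differing size and direction.

5. If a gap emerges only on the later plate, we will write that bead storage affected the signal, using the fresh beads to say which set moved. If all three agree, we will call refrigeration adequate for those antigens over that interval and investigate samples and detection reagents for any drift.

6. Controls will be monitored for increases and decreases throughout, with working limits of one month at 4°C and six months at −80°C.

Where frozen aliquots hold their signal better, we will report that freezing in this buffer reduced drift over the period checked and use those aliquots for the primary analysis.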